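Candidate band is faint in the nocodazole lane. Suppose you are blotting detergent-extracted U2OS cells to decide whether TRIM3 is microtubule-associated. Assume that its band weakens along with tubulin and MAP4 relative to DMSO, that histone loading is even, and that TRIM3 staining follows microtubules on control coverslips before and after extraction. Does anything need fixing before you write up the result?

Nothing needs fixing. A faint band is what you expect when a protein loses the microtubules that held it during extraction.

This assay misleads when a failure to fall is treated as proof that a protein does not associate, or when dynein serves as a control. Dynein, dynactin, BICD2 and LIS1 all accumulate in U2OS residues after nocodazole, most likely through a shift to the nuclear envelope. A suspected binder with a steady or stronger band therefore needs to be located by microscopy before it is ruled out.

Here the candidate falls with tubulin, and the staining already places it on microtubules. The decline in tubulin and MAP4 shows that the drug acted, while the even histone signal argues against underloading. Some remaining tubulin is normal, since a few microtubules survive treatment.

Quantify the bands as usual. Divide TRIM3 by histone in each lane, express the nocodazole value relative to DMSO across replicates, and present the images beside the blot. Report TRIM3 as microtubule-associated.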